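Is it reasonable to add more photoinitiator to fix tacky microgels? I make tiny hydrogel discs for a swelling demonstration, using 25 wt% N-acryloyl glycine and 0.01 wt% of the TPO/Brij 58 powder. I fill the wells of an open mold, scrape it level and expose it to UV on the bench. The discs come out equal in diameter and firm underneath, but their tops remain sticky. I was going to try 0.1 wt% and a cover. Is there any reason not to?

Go ahead. A sticky air-facing surface over a firm base is typical of oxygen inhibition, and more initiator plus a cover is a normal remedy.

The time to worry about this powder is when particles are formed as droplets in flowing oil. It is mostly surfactant, so 0.1 wt% can lower interfacial tension enough to cause jetting and widely varying sizes. In that work, you would start at the lowest loading that gels, around 0.001 wt%, and depend on 25 wt% monomer and roughly 20 minutes of in-line UV.

Your discs get their size from the walls of a mold. No stream has to break into drops, so that restriction does not apply.

Make up the 0.1 wt% mixture near pH 3, fill the wells and lay a UV-transparent cover on top without trapping bubbles. Expose as before, then probe the upper faces or check conversion by FTIR. If they are still tacky, illuminate for longer or work under nitrogen. Stop increasing the powder once they cure, since a large excess of initiator can itself impair gelation.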